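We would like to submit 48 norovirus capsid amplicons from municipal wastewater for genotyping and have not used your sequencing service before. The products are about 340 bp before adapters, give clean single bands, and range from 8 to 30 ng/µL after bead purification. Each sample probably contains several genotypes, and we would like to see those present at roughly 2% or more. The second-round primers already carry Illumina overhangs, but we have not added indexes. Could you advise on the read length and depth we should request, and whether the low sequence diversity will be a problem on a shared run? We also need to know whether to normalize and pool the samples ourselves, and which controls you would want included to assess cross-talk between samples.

We recommend paired 250 bp reads and about 100,000 read pairs per sample, or roughly 6 million in total with controls. Please send the products unpooled, because samples cannot be separated if they are mixed before indexing.

1. Paired 250 bp reads overlap by about 160 bp on your amplicon, which allows reliable merging. Paired 300 bp reads also work if that run is available sooner, but paired 150 bp reads will not meet. Even if half the reads are filtered out, a 2% genotype would have about 1,000.
2. Low diversity is manageable on a shared run. It usually calls for 10 to 20% PhiX if the run is mostly amplicons, and less alongside diverse libraries. Mark the submission as low diversity and mention any other norovirus libraries you plan to include.
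3. Request indexing with unique dual indexes, typically eight PCR cycles, followed by cleanup, quantification and equimolar pooling. Your concentrations are ample. About 20 µL each at 5 ng/µL, measured by fluorometry, in 10 mM Tris in a sealed plate is a good default, which we can confirm when you book. Include the full primer sequences so we can check overhang compatibility.
4. Include an extraction blank and a no-template control carried through both PCR rounds, even if they show no band, and leave a well for an indexing blank. For cross-talk, add a single known template that is unlikely to occur in your samples, and scatter the controls across the plate. Its reads in other samples, and foreign reads in its own, show the background. A mock mixture with one genotype at 2% will test your cutoff.

Your main limit at 2% is likely to be template input, since a genotype needs several hundred total starting copies to be sampled reliably. For weak samples, sequence independent RT-PCR replicates if you can. Remove chimeras before typing, and treat read percentages as approximate, because nested PCR skews proportions.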